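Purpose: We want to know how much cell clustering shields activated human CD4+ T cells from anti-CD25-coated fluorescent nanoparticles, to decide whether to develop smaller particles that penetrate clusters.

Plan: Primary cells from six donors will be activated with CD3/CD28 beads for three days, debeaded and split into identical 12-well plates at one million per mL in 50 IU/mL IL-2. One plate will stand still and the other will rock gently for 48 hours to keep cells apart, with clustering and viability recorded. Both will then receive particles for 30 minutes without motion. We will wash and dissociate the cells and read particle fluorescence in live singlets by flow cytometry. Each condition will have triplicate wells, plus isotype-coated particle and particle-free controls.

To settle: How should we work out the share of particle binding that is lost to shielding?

Our two plates will have lived differently for 48 hours before they see a particle. Clustered T cells exchange IL-2 and contact signals at close range, and IL-2 signalling raises CD25, the very target we are measuring. Keeping cells apart could therefore lower their receptor numbers, and rocking may have effects of its own, though results on that differ between laboratories. If rocked cells are fully exposed but carry less CD25, the plates could look alike despite substantial shielding, and we might wrongly abandon smaller particles.

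The added IL-2 may narrow that difference, but we cannot assume it reproduces conditions inside a cluster. Our other controls address other problems. Pairing handles donor variation, live gating excludes sticky dead cells, and isotype particles estimate nonspecific binding. None separates a hidden receptor from an absent one. Dividing by a CD25 antibody stain would not fully rescue the comparison either, because multivalent particles need not bind in proportion to receptor number.

We need cells with the same history that differ only in whether they are clustered during exposure. Activated T cell clusters usually come apart with gentle pipetting, and surface CD25 should change little in half an hour. Some cells may regroup in that time, which would make our estimate somewhat low, but we expect that error to be much smaller than the effect of two days in different conditions.

So we will drop the rocking plate from the calculation and grow all the wells still. For each donor, we will disperse half the wells in their own medium immediately before adding particles and leave the rest intact, then incubate, wash and dissociate them identically. We will subtract the matching isotype signal from each arithmetic mean fluorescence, since means track total binding even when outer cells are bright and inner cells are dim. The share lost is one minus the ratio of the intact signal to the freshly dispersed signal, calculated per donor and reported with an interval across all six.

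Our one precaution is to image the wells at the end of exposure to confirm that they still differ in clustering. We are fairly confident this measures the binding that better access could recover, though smaller particles may recover only part of it.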